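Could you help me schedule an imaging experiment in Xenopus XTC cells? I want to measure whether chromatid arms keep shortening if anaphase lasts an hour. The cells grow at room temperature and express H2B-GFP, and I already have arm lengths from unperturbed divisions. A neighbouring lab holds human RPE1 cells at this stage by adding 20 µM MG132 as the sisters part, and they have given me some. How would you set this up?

Measure the drug's delay in your cells before borrowing that schedule. It suits RPE1, but Drosophila S2 cells, on limited evidence, need dosing about 30–60 minutes before separation and otherwise escape. Mark many metaphases, treat them together, and film them all. Plot each fate against separation time minus dosing time. Look for cells that stay separated and condensed, between the early ones that exit and the point when anaphases stop occurring. If that interval sits near zero, copy your neighbours. If it falls later, always treat a group and keep the cells separating within it.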